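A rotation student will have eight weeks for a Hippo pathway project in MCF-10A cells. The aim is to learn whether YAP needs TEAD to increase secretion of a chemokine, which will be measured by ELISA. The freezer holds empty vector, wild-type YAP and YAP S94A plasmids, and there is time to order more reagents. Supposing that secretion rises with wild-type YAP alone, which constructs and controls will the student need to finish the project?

Start with what produces a negative well. S94A loses TEAD binding and also associates less with serum response factor. A response needing either interaction could disappear, so the ELISA would establish only that the mutated region matters. The distinction has real consequences in MCF-10A, where S94A fails to induce IL6 or mammospheres although TEAD depletion increases both in cells overexpressing wild-type YAP.

It follows that the student must lower TEAD while leaving YAP's sequence intact. That requires wild-type YAP paired with either control shRNA or shRNA targeting TEAD1, TEAD3 and TEAD4 together.

Next, continued secretion could simply reflect a failed knockdown. The student therefore needs primers for CYR61 and ANKRD1, to confirm that both fall.

Finally, TEAD has effects of its own, and can suppress IL6 without binding YAP. Both shRNAs must therefore go into empty-vector cells to reveal baseline shifts.

The design comes to four lines, with YAP compared against vector under each shRNA. Order the shRNAs now, and have the student claim TEAD dependence only if depletion takes away the induction.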